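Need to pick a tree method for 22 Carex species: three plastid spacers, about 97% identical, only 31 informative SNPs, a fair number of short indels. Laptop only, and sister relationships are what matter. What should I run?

I'd run MrBayes on the three spacers concatenated, with the indels coded as a separate binary partition. Plastid spacers share one history, and with only 31 informative SNPs the indels could add useful signal. It should finish within an hour or so on a laptop.

1. Align each spacer with MAFFT L-INS-i, including one or two close outgroups, and check by eye. Mask ambiguous stretches and look for small hairpin inversions, which can pass for several SNPs.

2. Apply simple indel coding in SeqState or 2matrix, so each gap counts once whatever its length. Exclude length changes in mononucleotide runs, which recur too readily, and treat ragged ends as missing.

3. Use one DNA partition with HKY+G, since there is too little variation to justify separate models. Enter the indels as restriction data with coding=variable.

4. Do two runs of four chains for five million generations, sampling every 1,000 and discarding the first 25%. Look for an average standard deviation of split frequencies below 0.01 and effective sample sizes above 200, then take the majority-rule consensus.

5. Repeat without the indels to see which pairs depend on them, and cross-check in IQ-TREE with 1,000 standard bootstraps.

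I'd report sister pairs with a posterior of at least 0.95 and a bootstrap of about 70% or more. Count the characters behind each, because a single change can earn a high posterior in data this sparse.

Parsimony in PAUP* or TNT is a good alternative if you want to see exactly which changes support each branch. If several species differ by only a step or two, a haplotype network in PopART will show that better.

Expect some polytomies, and remember that close Carex species can share plastids through hybridisation or ancestral polymorphism. For the pairs that matter most, add nuclear ITS and ETS and a second individual per species. If they remain unresolved, move to target capture or RADseq.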